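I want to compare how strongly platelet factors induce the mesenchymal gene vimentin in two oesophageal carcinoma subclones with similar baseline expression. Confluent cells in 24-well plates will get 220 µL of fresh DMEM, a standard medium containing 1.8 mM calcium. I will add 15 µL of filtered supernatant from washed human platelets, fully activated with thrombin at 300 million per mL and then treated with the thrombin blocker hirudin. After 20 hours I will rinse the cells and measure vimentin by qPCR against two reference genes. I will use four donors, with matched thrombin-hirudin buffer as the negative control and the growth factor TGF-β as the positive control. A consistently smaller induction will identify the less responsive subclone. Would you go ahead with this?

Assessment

A rise in vimentin message could in principle come from the added material, since platelets carry RNA. Here, though, filtration removes intact platelets, the volume is small, and the cells are rinsed before extraction. Any RNA left in vesicles should be slight beside that of a confluent monolayer, so I doubt it could imitate induction.

Thrombin is the next candidate, because it can signal directly to carcinoma cells. Hirudin binds it very tightly, and the matched buffer would reveal any residual effect. I also wonder whether the calcium in DMEM could restart clotting and trap growth factors in a gel, particularly if one subclone has more tissue factor. That would require appreciable prothrombin and fibrinogen. Washing removes the plasma supply, the platelets contribute comparatively little, and hirudin is present, so calcium alone should not cause trouble.

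Would the dose be too weak to show a difference? Adding 15 µL to 220 µL is roughly a sixteenfold dilution, equivalent to the secretions of 19 million platelets per mL. Platelets are rich in TGF-β, and this is a plausible stimulus. Much of it is latent, but a difference in the ability to activate it would be a real part of how the subclones respond to platelet factors. Confluence may dampen induction, yet both are tested in that state, and the TGF-β control shows whether each can raise vimentin within 20 hours.

Finally, a smaller fold change could simply reflect a higher starting level or a shifting reference gene. Similar baselines remove the first explanation, and two reference genes make the second unlikely. Testing each donor's supernatant on both subclones also keeps donor potency from being mistaken for a difference between the cells.

Yes, I would go ahead as planned. I am reasonably confident that a consistently smaller induction across the four donors will identify the subclone whose vimentin is less responsive to platelet factors under these conditions.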